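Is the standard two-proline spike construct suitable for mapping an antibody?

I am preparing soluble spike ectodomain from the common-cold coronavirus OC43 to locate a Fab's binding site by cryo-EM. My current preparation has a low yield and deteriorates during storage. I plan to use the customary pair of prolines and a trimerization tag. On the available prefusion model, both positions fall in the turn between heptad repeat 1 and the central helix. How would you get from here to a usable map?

The usual approach is to install prolines that obstruct the long postfusion helix, and its weakness is that obstructing the final state does not guarantee keeping the first. If the same stretch must also be a straight helix before fusion, a proline can favor an intermediate. That happens in HSV-1 gB, where H516P yields an open, primed trimer with kinked central helices.

Your positions, however, lie in a turn that is already bent in the prefusion spike. It straightens only when heptad repeat 1 refolds to extend the central helix. The prolines therefore suit the starting shape and penalize the refolded one, so you can use the standard design.

1. Make the ectodomain with the two prolines, a secretion signal, your trimerization tag and an affinity tag. Sequence the plasmid to confirm that the substitutions are at the intended positions.

2. Express it in mammalian suspension cells and collect the medium. Purify by affinity and then by gel filtration, keeping the trimer peak.

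3. Inspect a little fresh protein by negative stain. You want intact, club-shaped prefusion trimers with few narrow rods or aggregates. Look again after storage, since that was a problem with your earlier material.

4. Confirm that the Fab binds, using ELISA or biolayer interferometry. Mix it with the spike in slight molar excess over protomers, and check that the complex remains soluble.

5. Freeze grids and screen for ice quality and a good range of views. Collect the data, clean the particles in 2D, and classify in 3D without imposed symmetry to separate different Fab occupancies.

6. Refine the best class, using local refinement around the Fab if needed. Fit the existing prefusion model, and assign contacts only where the density supports them.

Nothing you describe calls for dropping the prolines, engineering a substitute disulfide or extracting full-length spike from membranes.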